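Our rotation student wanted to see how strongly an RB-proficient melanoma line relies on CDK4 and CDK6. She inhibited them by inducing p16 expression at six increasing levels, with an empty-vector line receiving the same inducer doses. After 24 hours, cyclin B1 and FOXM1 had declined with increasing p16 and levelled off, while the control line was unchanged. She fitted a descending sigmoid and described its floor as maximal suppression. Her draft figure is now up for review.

These bands fade because inhibiting CDK4 and CDK6 lets RB restrain E2F, leaving cells in G1 with little cyclin B1 or FOXM1. High doses of some ATP-competitive drugs can bring the bands partway back, probably by also inhibiting CDK1 or CDK2 and stranding cells in G2/M. Her inhibitor, however, is p16, which binds CDK4 and CDK6 specifically, so that loss of drug selectivity does not apply. The sigmoid and her reading of its floor are sound. She should report the midpoint and plateau with their uncertainty across replicates.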